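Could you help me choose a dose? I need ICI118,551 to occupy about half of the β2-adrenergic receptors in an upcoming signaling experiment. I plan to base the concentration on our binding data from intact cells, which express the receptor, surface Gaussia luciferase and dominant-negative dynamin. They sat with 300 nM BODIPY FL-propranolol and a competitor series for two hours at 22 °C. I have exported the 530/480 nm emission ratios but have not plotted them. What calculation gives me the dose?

Normally you would fit a sigmoid and dose at Ki, but your incubation may have distorted that estimate. At room temperature, small amounts of ICI118,551 increase this BRET signal even with dynamin blocked. Extra receptors reaching the surface could explain it, although that is untested. Any error in Ki passes straight into your dose.

Subtract the tracer-free ratio and plot percentages of tracer alone. If the low doses reproducibly exceed 100%, neither trim them nor force the plateau. Repeat the binding with the two hours spent on ice, which removes the hump. Add 5 µM native coelenterazine and read promptly, unwashed.

Fit the monotonic curve, then use Ki = IC50/(1 + 300 nM/Kd), measuring the tracer's Kd on ice too. Check that incubating longer does not move the IC50.

Without competing ligand, occupancy is C/(C + Ki), so half occupancy needs a free concentration C equal to Ki. Cold can change affinity and an added agonist will compete, so test doses on either side of that value in your signaling experiment.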